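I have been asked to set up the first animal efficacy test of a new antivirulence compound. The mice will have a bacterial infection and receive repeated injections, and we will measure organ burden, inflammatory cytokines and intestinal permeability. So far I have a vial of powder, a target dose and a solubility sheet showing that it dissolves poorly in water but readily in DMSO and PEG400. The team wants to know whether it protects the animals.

I should pick a vehicle that leaves the infection alone, and only then worry about solubility. Ordinary formulation strengths of PEG400 inhibit Pseudomonas aeruginosa, and 5% DMSO/40% PEG400 can reduce organ burden and inflammation wherever the injection is placed relative to the wound. Giving controls the same mixture would not rescue me, because my compound cannot prevent disease that is already gone.

I will divide dose in mg/kg by dosing volume in mL/kg to get my concentration, then try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. I will check pH and tonicity, sterile-filter, and assay content and stability. My fallback is a cellulose suspension or oil, never given intravenously.

The evidence comes from one frequently dosed model, and the substitutes need checking too. I will therefore run growth curves with each excipient, the full vehicle and medium alone at equal nutrients. Then I will pilot vehicle against equal-volume saline in infected mice, with our intended route, schedule and readouts. I will proceed only if the shift is small beside the expected benefit, keeping both controls.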